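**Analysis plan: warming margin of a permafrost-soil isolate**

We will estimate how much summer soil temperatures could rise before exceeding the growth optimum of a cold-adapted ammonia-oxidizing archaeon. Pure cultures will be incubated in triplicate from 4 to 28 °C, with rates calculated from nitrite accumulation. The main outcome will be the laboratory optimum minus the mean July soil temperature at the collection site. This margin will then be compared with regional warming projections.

The obvious analysis would subtract the July temperature from the peak of the first incubation series. Any error in that peak passes directly into the margin. In one cold-adapted soil archaeon in liquid culture, the initially fastest temperature can give progressively slower rates on transfer, putting the sustainable optimum about 3 °C lower. An error that large could reverse our comparison with projected warming, so our first peak will serve only to select cultures for passage.

Cultures at that peak and the next warmer temperature will be transferred at 600–700 μM nitrite, using 20% v/v inocula and unchanged temperatures. We will use three passages in total as a practical starting point, without claiming that this proves indefinite stability. Each rate will come from the linear portion of a semi-log nitrite plot.

Temperatures with continually falling rates will be excluded, however active their first batch, and the next cooler temperature will be passaged if both fail. The reported margin will be the fastest temperature with stable rates minus the mean July soil temperature.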